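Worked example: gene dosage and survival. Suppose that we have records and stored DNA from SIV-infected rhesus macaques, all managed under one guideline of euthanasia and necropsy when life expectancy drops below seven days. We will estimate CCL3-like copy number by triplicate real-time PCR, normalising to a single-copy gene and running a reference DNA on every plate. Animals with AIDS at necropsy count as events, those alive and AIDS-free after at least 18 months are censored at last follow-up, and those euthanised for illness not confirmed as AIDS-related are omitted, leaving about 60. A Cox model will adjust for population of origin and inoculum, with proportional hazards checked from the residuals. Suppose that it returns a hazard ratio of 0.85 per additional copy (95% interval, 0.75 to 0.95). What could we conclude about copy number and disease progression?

I'll follow the copies from animal to hazard ratio. They are inherited, so disease cannot have changed them. Storage may fragment the DNA, but normalisation cancels much of that loss, and the reference DNA controls plate differences. PCR may count nonfunctional copies and blur high counts, which would tend to weaken an association unless errors tracked survival.

Next, each count joins a survival record, and some get left behind with the omitted animals. Could that manufacture the result? The omissions would need to depend on both copy number and progression, for instance by removing several high-copy animals with early, unrecognised AIDS. With one euthanasia guideline and copy number measured afterwards, I see little reason for that pattern. Restoring them as censored, then as events, would bound the concern.

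Finally, the counts enter the model, where ancestry could masquerade as gene dosage. Origin is already adjusted for, as is inoculum, although linked variants could still contribute.

I would conclude that more copies are associated with slower progression to AIDS in these macaques, after accounting for origin and inoculum. Each additional copy corresponds to about 15% lower hazard, plausibly 5–25%, over the observed range. That supports a protective role without proving causation.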